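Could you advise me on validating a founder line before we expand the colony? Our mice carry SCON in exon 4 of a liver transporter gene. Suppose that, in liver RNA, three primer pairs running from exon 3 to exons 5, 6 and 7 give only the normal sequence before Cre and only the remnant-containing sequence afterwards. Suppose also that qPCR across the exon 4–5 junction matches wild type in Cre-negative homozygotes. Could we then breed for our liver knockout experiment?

Yes, those results would justify going ahead. The concern with an artificial intron in an internal exon is that its donor can join the next native exon, dropping the stretch of host exon behind the cassette. At an affected locus, a minority of transcripts lose that stretch before Cre and essentially all lose it afterwards. Laboratories get different results on this, which is why an allele has to be judged on its own RNA.

Your supposed results supply that check in the tissue you care about. Products starting in exon 3 would reveal a shortened message, yet all three pairs show the intended splicing in both states. The exon 4–5 assay also shows that the unrecombined allele makes a normal amount of message containing the end of exon 4.

The plan is therefore the ordinary one. Cross in your liver Cre driver, breed the allele to homozygosity and keep Cre-negative littermates as controls. Confirm recombination in the experimental animals, along with protein loss if you have an antibody. Keep this insertion site and expand the colony.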